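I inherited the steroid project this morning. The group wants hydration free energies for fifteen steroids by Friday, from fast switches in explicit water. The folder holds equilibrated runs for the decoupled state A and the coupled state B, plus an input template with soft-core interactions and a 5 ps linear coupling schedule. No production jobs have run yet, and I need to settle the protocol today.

What does the water have to do? In A it fills the space the steroid will occupy, and it gets only picoseconds to leave. With this template it will probably linger and then be shoved out late, wasting work. I want coupling that strengthens when the water falls behind.

Enveloping distribution sampling can provide that on top of the soft-core terms, which I will keep. With β = 1/kT, the potential is

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

B's forces get the weight λ_eff = λ/[λ + (1−λ)exp(sβ(ΔU−E))], where ΔU = U_B − U_A. Leftover water means high ΔU. The usual positive s would ease off just then, so I need s negative. That pulls ΔU toward E, which means E must travel from one end state's typical value to the other's.

First, then, I need the mean μ and standard deviation σ of ΔU at both ends for every steroid. I will use the switching energy definitions and check that singular overlaps are not driving the statistics. Those give me E = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

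Next I will pilot α = −10, a value on either side, and the original template, judging them by (⟨W_forward⟩ + ⟨W_backward⟩)/2. Too close to zero just gives linear coupling again, and too negative pinches the intermediate distributions. I should see a smaller gap between directions when I plot ΔU and nearest water distance against λ. If λ_eff doubles back, that can simply be the feedback working.

For production I will advance λ linearly both ways, with the offset's motion included in the work. Then I apply the Bennett acceptance ratio and add E(1) to the A-to-B value to undo the endpoint shift.

I expect the saving mostly on insertion, with plenty of dissipation remaining. If forward and negated backward work hardly overlap, I will go to 10 ps or longer. Experience with this is limited to one force field, so my pilots decide.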